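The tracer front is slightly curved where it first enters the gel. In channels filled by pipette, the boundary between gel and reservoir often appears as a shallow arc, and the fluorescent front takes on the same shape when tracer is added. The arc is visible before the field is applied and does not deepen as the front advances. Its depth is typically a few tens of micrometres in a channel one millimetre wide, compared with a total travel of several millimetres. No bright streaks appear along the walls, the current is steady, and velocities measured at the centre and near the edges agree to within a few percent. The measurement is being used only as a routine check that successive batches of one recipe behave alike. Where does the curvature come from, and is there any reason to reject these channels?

The curvature almost certainly comes from the meniscus left by filling, and there is no reason to reject these channels. Surface tension and wetting of the walls curve the end of the liquid precursor, and the gel preserves that shape when it sets. Tracer then enters along a curved starting line and carries the shape forward.

Your observations fit this well. The arc exists before the field is applied, whereas distortion from heating, pressure-driven flow or uneven gel would grow with travel. The clean walls, steady current and matching velocities all indicate a well-sealed gel with uniform transport.

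An offset of a few tens of micrometres is only about one percent of the travel, and it cancels when velocity is taken from the slope of position against time. Track the same central strip in each channel, define the front consistently, for example at half the plateau intensity, and carry on with the batch comparisons.

Keep one typical image as a reference. A channel would only deserve a second look if the arc deepened during a run, tracer ran ahead along a wall, or the current became erratic.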